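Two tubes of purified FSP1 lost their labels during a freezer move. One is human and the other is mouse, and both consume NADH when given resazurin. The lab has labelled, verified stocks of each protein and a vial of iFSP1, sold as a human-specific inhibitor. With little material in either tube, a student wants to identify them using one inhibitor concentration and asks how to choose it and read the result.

The choice follows from how the inhibitor changes each rate.

1. Each well's rate combines enzyme activity and background. Subtract the enzyme-free blank and divide by the blank-corrected solvent rate to obtain the fraction remaining, f.

2. At fixed substrate concentrations, inhibition can be described by f = 1/[1 + (I/IC50)^h], where I is the dose and h is the Hill slope. Take h = 1 for planning only.

3. Call the human IC50 H and the mouse IC50 M. If mouse enzyme were wholly resistant, more inhibitor would always improve the separation. However, iFSP1's human specificity describes cells. In this purified assay, H is about 0.33 μM and M is about 13 μM.

4. The separation between species is therefore D = M/(M + I) − H/(H + I). It approaches zero at both very low and very high doses. At 30 μM, mouse keeps about 30% and human about 1%, so a student expecting resistance could call both tubes human.

5. To find the maximum, set the derivative of D to zero. This gives H/(H + I)² = M/(M + I)², which rearranges to I² = HM. The best dose is thus √(HM), or about 2 μM.

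6. Substituting this dose gives roughly 86% remaining for mouse and 14% for human, a gap more than twice that at 30 μM.

7. These percentages are calculated from one laboratory's IC50 values, which may shift with construct or assay conditions. Titrate the verified stocks over about 0.01–100 μM, as solubility allows, fit both IC50 and h, and recalculate the dose.

8. Run both stocks independently several times at that dose to establish ranges, and confirm that they do not overlap.

9. Assay the unknown tubes on one plate with both references, and assign each to the range it falls in. Resolve an in-between value by intact mass or, if material permits, full titration.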